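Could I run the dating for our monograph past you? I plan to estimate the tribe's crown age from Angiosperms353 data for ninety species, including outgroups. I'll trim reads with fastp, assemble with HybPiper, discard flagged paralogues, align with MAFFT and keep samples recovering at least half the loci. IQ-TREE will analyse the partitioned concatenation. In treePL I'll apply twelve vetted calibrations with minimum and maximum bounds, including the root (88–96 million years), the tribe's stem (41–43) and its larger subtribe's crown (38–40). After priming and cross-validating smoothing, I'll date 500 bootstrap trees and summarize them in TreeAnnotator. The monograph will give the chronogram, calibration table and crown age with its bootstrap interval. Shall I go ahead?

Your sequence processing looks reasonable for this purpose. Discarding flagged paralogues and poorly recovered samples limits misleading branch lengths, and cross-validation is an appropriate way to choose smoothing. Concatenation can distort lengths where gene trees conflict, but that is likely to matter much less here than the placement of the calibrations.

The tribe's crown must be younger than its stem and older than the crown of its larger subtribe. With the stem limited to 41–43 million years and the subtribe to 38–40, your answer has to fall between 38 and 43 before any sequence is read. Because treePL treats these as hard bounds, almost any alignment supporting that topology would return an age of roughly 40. Is there anything to gain from dating other versions of the data? There would be if your only calibration lay far outside the tribe. The age would then rest on relative branch lengths, which assembly, alignment and sample filtering can change substantially, and bootstrapping one alignment would conceal that sensitivity. Your stem and subtribe calibrations rule out such a large shift. The age does depend on them, but you have vetted them and will publish them for readers to assess.

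I would go ahead with the analysis as you describe it. Simply add a sentence to the monograph explaining that the crown is bracketed at 38–43 million years, and that the bootstrap interval describes sampling variation given those bounds.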